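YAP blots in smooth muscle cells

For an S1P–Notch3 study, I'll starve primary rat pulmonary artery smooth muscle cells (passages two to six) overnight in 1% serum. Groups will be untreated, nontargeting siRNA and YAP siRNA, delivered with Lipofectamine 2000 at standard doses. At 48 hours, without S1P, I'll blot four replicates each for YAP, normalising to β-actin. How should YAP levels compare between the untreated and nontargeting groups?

I'm comparing cells given lipid and an irrelevant duplex with cells given neither, so I need to ask whether delivery itself could move total YAP. Lipofectamine 2000 can stress primary smooth muscle cells, especially in low serum, and YAP responds to cell density, spreading and cytoskeletal tension. However, those inputs mainly change its phosphorylation and location. A clear change in total YAP relative to actin at 48 hours would probably need substantial toxicity or a marked difference in confluence. At standard doses I'd expect a small effect, and the larger one should be visible as rounded or missing cells.

I also wonder about an accidental seed match or an innate response to the RNA. Nontargeting duplexes are designed to limit such effects, and nothing here suggests that either would appreciably alter YAP. Serum starvation is shared, so it shouldn't separate the groups.

I therefore expect about the same YAP/β-actin ratio in the untreated and nontargeting groups, within ordinary blot scatter of roughly 10–20%. Only the YAP siRNA group should fall clearly, and I'd express that knockdown relative to the nontargeting group.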